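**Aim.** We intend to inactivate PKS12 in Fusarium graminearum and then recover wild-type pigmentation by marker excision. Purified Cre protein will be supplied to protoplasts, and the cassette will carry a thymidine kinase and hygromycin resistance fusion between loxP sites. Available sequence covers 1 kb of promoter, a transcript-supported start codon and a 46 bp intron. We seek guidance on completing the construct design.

**Assessment.** An integrated Cre gene causing trouble later is not a concern, as only protein is delivered.

The open decision is where a permanent remnant of the procedure will lie. It is tempting to hide one in a segment that gets discarded, but discarding is itself a process that the remnant may disrupt, particularly if the segment is tiny.

The intron is such a segment. Even with donor, branch point and acceptor preserved, loxP there can give delayed, weak colour, conceivably because it disturbs splicing. The applicants would obtain their knockout and discover only afterwards that it does not fully reverse.

They should join the homology arms about 7 bp upstream of the start codon, removing no bases. The cassette inactivates the gene equally well there, and the scar can be nearly silent. They should write out the excised allele beforehand, minimising cloning sequence and excluding any added start codon. Given inconsistent findings across laboratories, the work should include a comparison of several genotyped excisants with wild type and the disrupted parent, recording both the onset and the depth of colour.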